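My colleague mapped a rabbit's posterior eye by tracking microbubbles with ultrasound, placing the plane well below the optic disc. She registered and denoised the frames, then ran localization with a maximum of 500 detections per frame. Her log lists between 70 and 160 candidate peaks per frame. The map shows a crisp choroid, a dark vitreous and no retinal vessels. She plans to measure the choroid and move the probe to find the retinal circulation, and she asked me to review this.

These maps are built from peaks accepted frame by frame. When candidates outnumber the allowed maximum, only the brightest survive, and a faint layer can disappear. That would call for an uncapped rerun before any appeal to anatomy. Her busiest frame, however, offered 160 candidates for 500 places. The limit discarded nothing, so lifting it would reproduce the same map.

Her plan is sound. Rabbit retinal vessels occupy a horizontal band, which her plane probably missed. She should measure the choroid, record the retinal vessels as not reconstructed here, and rescan through that band.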